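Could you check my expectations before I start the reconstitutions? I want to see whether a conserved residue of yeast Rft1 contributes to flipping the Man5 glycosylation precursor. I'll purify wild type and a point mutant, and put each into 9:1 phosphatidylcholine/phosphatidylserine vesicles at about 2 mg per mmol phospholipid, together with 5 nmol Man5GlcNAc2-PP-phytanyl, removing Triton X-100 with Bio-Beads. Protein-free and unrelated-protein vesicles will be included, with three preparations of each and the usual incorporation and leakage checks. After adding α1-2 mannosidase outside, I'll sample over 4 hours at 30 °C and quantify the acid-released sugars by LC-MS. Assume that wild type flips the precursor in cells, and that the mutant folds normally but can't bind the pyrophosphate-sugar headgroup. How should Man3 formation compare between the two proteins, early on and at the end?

Expect similar Man3 formation at first, but clearly more with wild type by the end. Roughly half the precursor should start facing outward, where mannosidase trims it without any flipping, so both preparations share that initial rise. Wild type then delivers the inner pool, taking conversion towards completion, short of whatever sits in vesicles lacking active protein. The mutant should level off near half, alongside both controls.

Could slow residual flipping let the mutant catch up over four hours? That could happen with merely weakened binding, but yours cannot bind the headgroup, and a charged pyrophosphate carrying seven sugars crosses an intact bilayer negligibly on its own. The gap should persist.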